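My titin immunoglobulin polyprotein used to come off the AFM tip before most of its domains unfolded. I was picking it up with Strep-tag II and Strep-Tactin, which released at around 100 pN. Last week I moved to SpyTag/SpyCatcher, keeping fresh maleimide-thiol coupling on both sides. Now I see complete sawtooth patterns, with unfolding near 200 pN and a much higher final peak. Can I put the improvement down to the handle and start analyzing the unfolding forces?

A quick verdict that covalent pickup must have cost you force on these anchors would be wrong, and would send you back to a worse handle. That loss can occur when the previous handle was strong enough to load maleimide-thiol adducts repeatedly into the nanonewton range, probably reinforcing them through ring hydrolysis. Yours let go at around 100 pN, far below anchor failure. The handle was your limiting link, so your interpretation is sound.

Carry on with your current chemistry and cantilevers. Choose traces with one tether, the expected number of domains and the right contour-length increments. Leave the final peak out of the unfolding statistics, since it represents tether breakage. For every remaining peak, multiply pulling speed by the preceding slope of force against piezo position to get the loading rate. Then report the median unfolding force and its spread at comparable rates. Your tethers already outlast every domain, so alkaline treatment would put the protein at risk without helping you answer the question.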